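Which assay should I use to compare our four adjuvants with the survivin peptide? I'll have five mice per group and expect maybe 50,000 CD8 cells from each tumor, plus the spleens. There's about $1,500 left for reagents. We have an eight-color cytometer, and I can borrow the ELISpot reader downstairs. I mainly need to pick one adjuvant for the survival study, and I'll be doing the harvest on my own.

Use an IFN-γ ELISpot on the spleens. It is sensitive enough for a weak survivin response and manageable alone with 20 mice. With 50,000 CD8s per tumor, a 1% response gives only 500 cells before losses and splitting, so tumor rankings would be noisy.

- Buy a precoated kit with two or three plates, which should fit your budget, but get a quote.
- Plate 250,000 and 500,000 splenocytes per well in duplicate with 2 to 5 µg/mL peptide. Add duplicate DMSO controls at the higher density and one ConA well per mouse, making 140 wells.
- Harvest about seven days after the boost, spread the groups across plates, and incubate undisturbed for 18 to 20 hours.
- Compare background-subtracted spots per million cells, treating each mouse as one replicate, and include naive spleen if available.

Pick the adjuvant with a consistently strong response and acceptable toxicity. Five mice will only resolve large differences, so break ties with tumor weights. Freeze spare splenocytes for a repeat, and fix the tumors for CD8 staining later.

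Intracellular IFN-γ and TNF staining is better if your peptide is long, because ELISpot won't separate CD4 from CD8 responses. Tetramer staining is worthwhile if you already own the reagent and need to confirm tumor entry for the top two. Cells against self antigens like survivin may bind tetramer poorly in tumors, so check a low count with peptide restimulation and IFN-γ staining.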